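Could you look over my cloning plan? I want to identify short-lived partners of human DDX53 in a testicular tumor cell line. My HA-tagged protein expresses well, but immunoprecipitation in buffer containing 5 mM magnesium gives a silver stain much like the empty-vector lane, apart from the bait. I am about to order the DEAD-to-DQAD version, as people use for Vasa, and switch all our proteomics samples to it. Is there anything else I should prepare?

Keep your wild-type construct and change the buffer first. DQAD does not trap partners in every helicase, and it can reduce their binding despite holding RNA. Split your cells three ways: 1 mM EDTA without added magnesium or ATP, your present buffer, and magnesium with ATP or AMP-PNP. Maintain each condition through washing. EDTA may stop release by blocking hydrolysis, though support is limited, so compare bait-specific bands yourself. Send samples with and without nucleotide for proteomics, because it favors some interactions and breaks others. Switch to DQAD only if it recovers partners better.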